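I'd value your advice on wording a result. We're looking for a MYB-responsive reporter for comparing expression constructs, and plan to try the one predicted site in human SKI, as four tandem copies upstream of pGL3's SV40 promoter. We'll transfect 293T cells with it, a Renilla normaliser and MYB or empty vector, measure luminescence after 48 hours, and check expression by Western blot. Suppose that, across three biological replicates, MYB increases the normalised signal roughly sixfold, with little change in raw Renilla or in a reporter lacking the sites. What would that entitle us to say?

A tandem-site reporter turns a transcription factor's activity into light. Repeating the site gives the factor more opportunities to bind near the promoter, which lifts the response well above the SV40 background. Renilla corrects for transfection efficiency, and the reporter lacking the sites reveals any effect on the promoter or backbone. With both nearly unchanged, a reproducible sixfold rise can be attributed to MYB acting through your insert.

Four copies might well respond where the single copy in SKI would do little. That would matter if you were claiming that this site regulates the native gene. Your aim, though, is a tool for comparing expression constructs, and each construct will face the same four copies. Any amplification from the repeats is just what you want.

You would be entitled to say that you have a working MYB-responsive reporter. With expression confirmed on the blot, you could write: "In 293T cells, MYB increased the Renilla-normalised activity of a reporter carrying four tandem copies of a predicted MYB site from human SKI approximately sixfold relative to empty vector (three biological replicates), with little effect on a reporter lacking the sites."

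Add the spread across replicates to that figure. A sixfold window gives you useful room to distinguish strong, weak and inactive constructs, so you could go ahead with the comparison, using this MYB construct as the reference.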